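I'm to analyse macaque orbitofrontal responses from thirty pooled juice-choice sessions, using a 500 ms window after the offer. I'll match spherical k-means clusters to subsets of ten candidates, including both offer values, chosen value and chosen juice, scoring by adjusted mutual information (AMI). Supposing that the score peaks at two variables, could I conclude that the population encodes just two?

I'd be counting groups and calling each one a single thing. Whenever neighbours are too close to resolve, such a count falls short. At hyperexcitable fly synapses, a spontaneous electrical blip taken for one packet of transmitter probably contains several, so using it as the unit undercounts the packets released.

My blips are clusters. Chosen value correlates with the offer values, so their centres lie close, and preferences shifting between sessions probably smear them together. I could end up denying a signal that is there.

So no: the AMI maximum is a conservative count. In data like these it can give about two where regression supports four, though the evidence is too thin for a correction factor. I'll use AMI to report the best subset at every size. How many to keep is a separate decision, which I'll make by regression, adding variables while each explains at least another 5% of responses.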